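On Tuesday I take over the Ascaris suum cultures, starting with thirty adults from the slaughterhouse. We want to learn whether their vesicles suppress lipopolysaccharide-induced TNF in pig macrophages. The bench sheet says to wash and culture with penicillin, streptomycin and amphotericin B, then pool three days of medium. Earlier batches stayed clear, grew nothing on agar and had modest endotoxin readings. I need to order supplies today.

Trusting those drugs and checks leaves mycoplasma unaccounted for. It can survive the treatment, escape both tests, purify with vesicles and stimulate my macrophages. I will add ciprofloxacin at 10 µg/mL to every wash and 5 µg/mL throughout culture, renewing it daily. Each day's harvest gets mycoplasma PCR alongside plating, and I will pool only those passing both. Earlier batches remain of unknown status until tested. Evidence for this regimen is limited, so I will also compare contamination, motility and vesicle activity with and without ciprofloxacin.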